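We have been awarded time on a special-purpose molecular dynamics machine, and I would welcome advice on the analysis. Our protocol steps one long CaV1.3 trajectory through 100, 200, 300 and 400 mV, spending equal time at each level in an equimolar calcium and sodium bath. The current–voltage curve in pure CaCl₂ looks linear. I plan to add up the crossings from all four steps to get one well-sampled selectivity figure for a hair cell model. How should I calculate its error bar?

The ratio of Ca²⁺ to Na⁺ crossings depends on the voltage that drives them. Sodium moves readily through this kind of pore unless bound calcium blocks it, and in simulations that advantage can be gone by 200 mV. Your total would be dominated by the upper steps and could be more than ten times too low. The linear CaCl₂ curve offers no reassurance, since it involves no competition.

Here is what I would do. Verify each level as charge-scaling factor × input field × box height. Move most of your machine time into independent runs at about 100 mV or below, expecting only a few calcium crossings per microsecond. Calculate a separate ratio for every level, and give the hair cell model only the low-voltage one.

For the error bar, take an exact binomial interval on calcium's share of crossings, p, and convert both limits with p/(1 − p).

Neither the mechanism nor the threshold of the loss is settled. Locate it in your model by comparing Na⁺ conductance and filter occupancy with and without Ca²⁺ at each level.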